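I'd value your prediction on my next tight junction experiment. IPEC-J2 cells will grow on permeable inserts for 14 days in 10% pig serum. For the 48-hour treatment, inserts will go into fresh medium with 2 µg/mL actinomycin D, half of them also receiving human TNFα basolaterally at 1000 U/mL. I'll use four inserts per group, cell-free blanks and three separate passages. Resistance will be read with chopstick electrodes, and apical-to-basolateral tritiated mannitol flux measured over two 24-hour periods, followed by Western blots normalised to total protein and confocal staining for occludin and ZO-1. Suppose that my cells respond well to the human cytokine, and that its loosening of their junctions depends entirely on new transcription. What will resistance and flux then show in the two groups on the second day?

I expect resistance to fall and mannitol flux to rise in both groups by the second day, probably more with TNFα, even though its junctional effect is blocked.

At first glance the groups should match, since actinomycin D stops the transcription that the loosening needs. But would the cells survive? TNFα alone at 1000 U/mL is usually tolerated by epithelial monolayers, largely because it induces survival genes through NF-κB. Actinomycin D removes that protection while leaving the caspase pathway, which needs no transcription, intact. The pairing is a standard way to induce apoptosis. Also, 2 µg/mL shuts down most transcription, and 48 hours of that should damage the controls too. Even a few gaps short-circuit resistance and let mannitol through, so extra leak with TNFα could wrongly suggest transcription-independent loosening. If both monolayers collapse, the readings will converge towards your blanks.

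I'd add vehicle and TNFα-only groups, then pilot a shorter, lower actinomycin exposure, checking cleaved caspase-3 and nuclear counts. Interpret the barrier readings only where the monolayer remains intact.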